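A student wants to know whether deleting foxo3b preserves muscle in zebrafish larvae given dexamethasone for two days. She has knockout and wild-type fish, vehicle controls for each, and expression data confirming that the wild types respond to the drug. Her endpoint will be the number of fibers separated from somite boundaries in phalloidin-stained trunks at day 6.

Immediate fixation could miss real protection, because even the wild types may show no tears. Phalloidin reveals detachment, and detachment presumably requires both weakness and force. Dexamethasone supplies the weakness, but idle larvae supply little force. It follows that she should provoke swimming: hold the larvae awake at 39 °C for the hour after treatment, then anesthetize and fix. This reasoning is unproven, so she should first verify mild damage in dosed wild types and almost none in heated vehicle controls. Fewer tears in equally active knockouts would then indicate protection under heat challenge.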